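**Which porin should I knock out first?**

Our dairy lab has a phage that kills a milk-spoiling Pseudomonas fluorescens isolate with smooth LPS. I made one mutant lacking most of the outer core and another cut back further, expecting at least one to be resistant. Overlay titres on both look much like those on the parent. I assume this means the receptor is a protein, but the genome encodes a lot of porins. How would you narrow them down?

**Best answer**

Most people would start deleting the most abundant porins, but you could work through them all and find nothing, because you have not excluded the core. Both mutants lost their O-antigen along with the sugars you targeted. Without that covering, a phage may reach a protein that is inaccessible on the parent. Similar titres can therefore come from different entry routes.

First, look for a core side branch that can be removed while O-antigen stays attached. The model is ΔwaaB in Salmonella Typhimurium, but you will need a gene suited to your isolate's core. Check the mutant on a silver-stained gel, since a thinned ladder could expose proteins too.

Then measure titres and binding, even for strains that plaque well. The adsorbed fraction is 1 − (supernatant titre / cell-free control titre). If the smooth mutant resists and complementation restores infection, the phage needs that sugar. If it stays sensitive, the main chain remains an open question.

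Nobody knows how common this switching is, so let that mutant guide you.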